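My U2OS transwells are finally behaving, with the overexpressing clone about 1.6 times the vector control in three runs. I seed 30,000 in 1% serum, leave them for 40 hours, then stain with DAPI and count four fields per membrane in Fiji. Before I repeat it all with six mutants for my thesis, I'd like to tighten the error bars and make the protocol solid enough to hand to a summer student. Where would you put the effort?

I'd put most effort into counting more of each membrane, since four fields sample it poorly.

1. Tile the membrane, or image ten fixed positions, and count blinded with one Fiji macro.
2. Plate the same suspension in parallel wells to check seeding and growth, because proliferation over 40 hours could explain some of your 1.6-fold effect. If growth differs, pilot 16 to 24 hours.
3. Include vector and wild type in every run, with triplicate inserts. Analyze log counts from about four independent runs, blocking by run.
4. Use expression-matched pools or several clones per mutant, so clonal quirks don't mislead you.
5. Check the lower wells once per construct, since cells can cross and drop off over 40 hours. If many have, count them too and compare whole-well plus whole-membrane totals.
6. Write down serum lot, passage range, harvest confluence and swabbing technique, then have the student reproduce your result before starting on mutants.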